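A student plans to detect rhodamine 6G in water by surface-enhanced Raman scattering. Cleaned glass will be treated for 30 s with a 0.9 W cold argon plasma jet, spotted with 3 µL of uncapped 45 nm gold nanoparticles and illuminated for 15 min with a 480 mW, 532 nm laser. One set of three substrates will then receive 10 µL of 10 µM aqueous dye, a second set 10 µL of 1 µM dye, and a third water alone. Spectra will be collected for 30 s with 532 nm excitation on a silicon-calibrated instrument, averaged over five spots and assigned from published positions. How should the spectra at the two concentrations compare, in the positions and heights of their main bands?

My first question is whether the plasma and laser treatments could change the surface enough to move the dye's bands. They may clean, aggregate or reshape the gold, but both finish before the dye arrives, and both sets are treated alike. Adsorption typically shifts rhodamine 6G bands by a few wavenumbers, whereas confusing the main assignments would take tens. I can set that aside.

Next I wonder whether height will follow concentration. The drops deliver 100 and 10 pmol, and even the smaller amount could cover much of the gold in a 3 µL spot. Extra dye then sits away from the best enhancing sites and adds fluorescence. That probably compresses the difference, but is unlikely to reverse it after baseline subtraction and averaging. Resonance with the dye at 532 nm should help keep the weaker sample visible.

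So I expect the same main bands at both concentrations, near 612, 773, 1185, 1310, 1362, 1510 and 1650 cm⁻¹, agreeing within a few wavenumbers. They should be taller at 10 µM, probably by less than tenfold, and the water controls should lack this pattern. Assignment from published positions is sound.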